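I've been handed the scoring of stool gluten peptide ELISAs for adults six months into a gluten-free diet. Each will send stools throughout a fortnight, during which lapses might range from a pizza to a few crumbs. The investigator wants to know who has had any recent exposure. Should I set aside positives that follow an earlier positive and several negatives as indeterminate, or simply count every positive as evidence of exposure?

A signal that vanishes and returns is ambiguous, because patchy elimination can make one event look like two. Gram amounts of gluten can show up again after negative stools, a week or more later, at levels suggesting a new crumb. That may well happen in these people.

It only misleads, though, if I try to count lapses or name the meal responsible. We are asking whether there was any recent exposure, and late pizza and fresh crumbs both mean yes.

I'll take the second option. Every valid positive counts, and anyone with at least one is reported as recently exposed.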